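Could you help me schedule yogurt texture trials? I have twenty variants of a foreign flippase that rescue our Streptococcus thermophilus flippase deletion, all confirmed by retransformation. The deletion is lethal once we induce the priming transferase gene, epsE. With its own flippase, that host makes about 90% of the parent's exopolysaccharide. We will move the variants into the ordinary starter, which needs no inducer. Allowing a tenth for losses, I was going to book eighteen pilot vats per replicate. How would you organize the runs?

Variants that rescue cells when pathway entry is artificially induced often fail under native control, even when the two hosts make similar amounts of polymer. Your 90% describes an efficient flippase. It tells you neither the extra burden on a weak one nor the fraction that will transfer. You could lose most of the twenty, so establish the number before booking.

Give the ordinary starter an inducible spare of its own flippase, leaving epsE alone. Keep the spare on to avoid selecting suppressors while you put each variant behind the resident flippase promoter and ribosome-binding site. Plate dilutions of all twenty with and without inducer, including native and unmutated foreign controls. Compare colony sizes and divide uninduced counts by induced counts. Where growth holds up, remove the spare to exclude leakage, then check cell shape and polymer per cell mass.

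Book one vat per confirmed producer, plus one for the parent, in each replicate, and randomize vat assignments. If the plant needs dates now, make the reservation adjustable.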